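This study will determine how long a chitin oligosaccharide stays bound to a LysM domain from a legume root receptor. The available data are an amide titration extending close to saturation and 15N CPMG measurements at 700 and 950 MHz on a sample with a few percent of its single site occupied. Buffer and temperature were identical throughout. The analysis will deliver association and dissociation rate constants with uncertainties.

The primary model will use a fixed occupancy and an independent bound-state R2. A sugar that shifts between bound poses could greatly increase that rate. Forcing it to equal the free rate would then depress the fitted occupancy and inflate Kd without spoiling the curves or shift differences.

We will first list site residues that remain attenuated near saturation beyond what free-bound exchange explains. Titration lineshapes will supply Kd. With total protein P, total sugar L and S = P + L + Kd, occupancy will be set to pB = [S − √(S² − 4PL)]/(2P).

Bloch-McConnell fitting will optimize a common kex, residue-specific |Δω| in ppm, and both R2 values for every residue at each field. Rates will follow from koff = (1 − pB)kex and kon = koff/Kd, with uncertainties from refitting at varied Kd and concentrations.

Because support for this approach comes from limited peptide work, we will also report a conventional equal-R2 fit. That simpler model will suffice if bound peaks are sharp and its Kd, (1 − pB)(L/pB − P), matches the titration.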